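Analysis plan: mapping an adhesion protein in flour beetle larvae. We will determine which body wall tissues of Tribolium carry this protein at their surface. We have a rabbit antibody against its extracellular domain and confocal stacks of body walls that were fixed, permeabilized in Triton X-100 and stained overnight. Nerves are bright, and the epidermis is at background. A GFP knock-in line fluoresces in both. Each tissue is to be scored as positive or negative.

The epidermis will remain unscored until we have tried applying the antibody before fixation. Bright nerves cannot validate its negative result. In Drosophila, fixing first can leave epidermal Basigin undetectable while neurons and neuromuscular junctions stain well.

We will cover fresh, unfixed body walls with primary at 1:100 in detergent-free saline for 15 minutes at room temperature. After three 3-minute PBS rinses, we will fix for 18 minutes in 4% paraformaldehyde, then wash, block and add secondary.

The precedent is qualitative and rests on one rat antibody, which reportedly also needs Tween-20 instead of Triton X-100. We will therefore cross both staining orders with both detergents, starting Tween-20 at 0.3% and adding detergent only after fixation. Order is the priority, since a detergent change alone does not recover epidermal Basigin. All samples, including no-primary controls, will share imaging settings.

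Because antibodies can cluster proteins on living cells, a positive call will require signal above background that agrees with the knock-in pattern. Blank tissue will be recorded as "not detected."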